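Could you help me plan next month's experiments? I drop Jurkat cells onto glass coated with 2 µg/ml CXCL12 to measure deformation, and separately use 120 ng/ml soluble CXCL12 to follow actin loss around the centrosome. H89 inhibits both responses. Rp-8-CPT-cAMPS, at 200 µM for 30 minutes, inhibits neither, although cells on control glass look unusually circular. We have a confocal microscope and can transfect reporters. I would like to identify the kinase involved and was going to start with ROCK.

Give PKA a fair test before moving to ROCK. Those circular control cells suggest that your antagonist works at resting cAMP levels. Because it competes with cAMP, it may fail when CXCL12 pushes those levels up, while ATP-competitive H89 carries on inhibiting.

Spend most of your effort on weakening the stimulus. Leave the Rp pretreatment as it is, and coat at 2, 0.6 and 0.3 µg/ml. For the centrosome assay, try 120, 40 and 30 ng/ml. Choose the working dose separately for each assay, since coating and solution concentrations are not interchangeable, and require a clear vehicle response.

Include unstimulated cells for every drug. At five minutes, calculate roundness as 4 × area/(π × major axis²), then compare the chemokine-induced change between drug and vehicle. Use matched baselines for actin too. Otherwise, a resting effect could pass for a blocked response.

Next, transfect cAMP and PKA reporters and take a frame every ten seconds after adding soluble CXCL12. CXCR4 couples to Gi, yet in CEM cells cAMP and PKA activity rise within roughly half a minute, well before the shape changes. Calcium is partly responsible, so include cells given 20 µM BAPTA-AM for 30 minutes. Also record PKA activity with the antagonist at high and low CXCL12. Competition has been inferred rather than measured, mainly in one line, and this will show whether it fits Jurkat cells.

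Then return to full-strength CXCL12 and compare cell-permeant Ht31, at 20 µM for one hour, with its inactive control. Extra cAMP cannot outcompete its disruption of type II PKA anchoring.

You can assign PKA a role if activation comes first, the Rp compound inhibits at reduced CXCL12, and Ht31 inhibits too. Present the high and low doses together, and leave the question open until those checks are done. ROCK becomes the priority if cells keep responding while PKA is demonstrably off.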